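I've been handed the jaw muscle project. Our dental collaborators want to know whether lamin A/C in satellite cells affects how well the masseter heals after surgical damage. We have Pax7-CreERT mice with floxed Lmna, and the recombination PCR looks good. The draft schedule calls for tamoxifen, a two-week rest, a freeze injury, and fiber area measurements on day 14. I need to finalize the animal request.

Lamins can be long-lived, so that PCR doesn't establish depletion. CaMKII apparently lasts three months or more in quiescent satellite cells, though the evidence is preliminary. Similar carryover here could hide a defect despite a longer rest.

I'll blot freshly isolated satellite cells after tamoxifen first. If lamin A/C is gone, one injury will do. Otherwise, I'll injure all groups to dilute it through division, allow eight weeks of regeneration, and confirm loss in myoblasts from separate animals. Only then will I reinjure that masseter and measure fibers on day 14.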